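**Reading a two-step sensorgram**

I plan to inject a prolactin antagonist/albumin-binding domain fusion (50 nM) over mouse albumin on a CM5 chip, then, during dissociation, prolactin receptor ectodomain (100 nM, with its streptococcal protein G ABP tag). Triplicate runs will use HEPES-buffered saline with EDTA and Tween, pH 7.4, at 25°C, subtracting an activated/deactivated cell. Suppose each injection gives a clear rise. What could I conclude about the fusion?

The first rise shows that the fusion binds immobilised mouse albumin. The second would ordinarily suggest that the captured fusion also binds receptor, but could the receptor stick to the chip by itself? Here it should, because ABP is the albumin-binding region of protein G and binds mouse albumin well. A short 50 nM injection is unlikely to occupy every albumin site, and dissociation frees more. At 100 nM, the tagged receptor should therefore give a clear rise with or without the fusion present.

The reference cell carries no albumin, so subtraction won't remove that signal, and triplicates will simply reproduce it. Injecting receptor over albumin alone would reveal the direct binding, but the clean solution is to use receptor without ABP, confirm that it gives no response on albumin alone, and repeat the sequence.

As planned, you could conclude that the fusion binds mouse albumin, but not that it binds albumin and receptor simultaneously.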